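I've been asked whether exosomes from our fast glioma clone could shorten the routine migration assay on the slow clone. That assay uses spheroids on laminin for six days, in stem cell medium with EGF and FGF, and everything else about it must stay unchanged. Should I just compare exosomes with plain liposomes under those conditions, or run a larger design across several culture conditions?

I'd be topping up something the culture already contains, and a background supply can leave an addition nothing to do. Bacterial iron assays suffer from this when a protein digest in the medium delivers iron and hides the benefit of a test carrier. Here, the slow clone's own exosomes and the growth factors might likewise make active donor exosomes look inert.

But that only misleads me if I read a flat result as meaning that exosomes don't matter for migration. My question is whether they speed up this assay as it stands. If the cells are saturated, they will be saturated in routine use too, and "no time saved" is the correct answer.

I'll take the two-group comparison, dosing 10 µg/mL of exosomal protein at plating and every 48 hours, and compare daily areas normalised to time zero.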